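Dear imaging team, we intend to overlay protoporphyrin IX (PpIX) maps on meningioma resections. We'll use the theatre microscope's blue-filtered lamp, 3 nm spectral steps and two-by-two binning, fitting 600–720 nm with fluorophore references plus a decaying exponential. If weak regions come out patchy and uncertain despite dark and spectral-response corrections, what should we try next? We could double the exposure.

Before collecting more light, look at what your model is unable to represent. Whatever it leaves out gets charged to its other terms, however good the data are. Software that assumes Gaussian variation in animal movement has no room for outliers, so it explains them as behavioural switches that never occurred.

Your exponential has no room for a rising background. Yet white light leaking past the excitation filter and bouncing off tissue can produce one, and it survives both corrections. Affected pixels will have inflated uncertainties and probably too little PpIX, leaving holes in the map. A longer exposure collects more leakage too.

First refit the same spectra, replacing the exponential with a straight line whose slope can be positive or negative in each pixel. Check the residuals in normal tissue and bright reflections, adding a measured leakage spectrum only if a pattern persists. For the overlay, use opacity max(0, 1 − h/a), where a is the PpIX amplitude and h its 99.99% confidence half-width, with zero opacity when a is zero.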